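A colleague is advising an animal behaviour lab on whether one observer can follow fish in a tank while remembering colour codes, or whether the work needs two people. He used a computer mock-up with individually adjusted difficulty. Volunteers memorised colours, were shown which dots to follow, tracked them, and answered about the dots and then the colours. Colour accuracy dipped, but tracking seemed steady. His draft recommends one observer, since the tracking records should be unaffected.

A task performed inside another task's retention interval can be shielded from interference. Volunteers may favour the dots and let the colours fade, even with calibrated difficulty and the tracking answer given first. Steady tracking is therefore weak grounds for this staffing advice.

He should rerun the mock-up on a shared timeline. Present the colours and target rings together for about 1.2 seconds, hide both during movement, and then show both probes at once. Only after that should the program request one answer at random, so that neither report disrupts the other.

He should include visually identical single-task blocks near 75% correct and collect about 250 responses per task and load per person. For each task, subtract ln[p/(1−p)] under dual load from its single-task value, where p is the proportion correct. Tracking might lose roughly ten percentage points or more, which could justify a second observer.

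That estimate rests on thin evidence. He should examine each volunteer separately and confirm the advice with real fish footage.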